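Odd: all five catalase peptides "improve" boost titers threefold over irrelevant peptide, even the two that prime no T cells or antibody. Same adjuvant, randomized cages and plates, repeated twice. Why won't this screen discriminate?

I suspect your irrelevant peptide is lowering the baseline. All five ratios share that denominator, so one bad control would make everything look equally good, and randomizing or repeating with the same stock would preserve the error. Priming with an unrelated peptide can itself depress a later antibody response this much, even with no homology or detectable response after priming. How often and why are unclear. Its solvent, a contaminant or poor solubility could also be disturbing the formulation. If it is given with the catalase, it could compete for MHC presentation.

The next possibility is that the five catalase peptides share something stimulatory that the control lacks, such as endotoxin or a different vehicle. Compare suppliers, purity, solvents and preparation dates. Undetected priming by both negative peptides is less likely, given the identical gains.

One experiment should separate these. Compare adjuvant plus vehicle, the old control, a new unrelated peptide, one priming catalase peptide and one nonpriming one, all followed by the same boost. If the old control falls below vehicle, replace it with one that matches vehicle after the boost. Count a peptide as a hit only if it beats both vehicle and that control. If both catalase peptides beat all three controls, test them for endotoxin and have them remade independently. Any stored sera from mice given adjuvant alone before catalase could offer an early hint. Also test your controls' final sera against the irrelevant peptide. Antibodies would show it is not inert, without proving suppression.

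Should everything except the old control look alike, the threefold gain was control suppression, and either the peptides add nothing or the boost is saturating the response. Try three- to tenfold less catalase and a day 7 bleed, when extra T cell help is easier to see.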